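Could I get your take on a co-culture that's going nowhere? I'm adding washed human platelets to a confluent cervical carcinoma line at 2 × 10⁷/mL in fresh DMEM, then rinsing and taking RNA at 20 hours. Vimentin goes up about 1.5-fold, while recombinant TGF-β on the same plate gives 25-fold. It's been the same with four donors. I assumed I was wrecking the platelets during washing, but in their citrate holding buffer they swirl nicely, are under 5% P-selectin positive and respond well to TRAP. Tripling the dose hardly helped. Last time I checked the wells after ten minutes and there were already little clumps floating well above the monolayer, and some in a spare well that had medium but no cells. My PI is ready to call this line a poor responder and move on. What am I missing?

My best bet is that the DMEM is activating your platelets before they reach the cells. Clumps in the cell-free well point to the medium, and your quality checks were all in citrate. DMEM contains about 1.8 mM calcium, which probably permits premature activation, and any serum can add thrombin. Floating aggregates make little contact with the monolayer, and contact strengthens the response to platelet TGF-β.

First, chelate most of that calcium by adding 2 mM EGTA immediately before the platelets. Going above about 3 mM can abolish induction, and the optimum may differ for your line, so test 0, 1, 1.5, 2 and 2.5 mM with buffer, platelets or TGF-β. Pick the dose giving the best platelet response without changing baseline vimentin, the TGF-β response or attachment.

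If clumping persists, compare holding buffer, serum-free DMEM, your usual medium, and your usual medium with hirudin (about 5 U/mL), checking clumping and P-selectin at ten minutes. If serum is responsible, go serum-free with 0.1% BSA. If hirudin helps, include it and add a wash. If everything in DMEM clumps, pre-equilibrate it in the incubator, since alkaline medium favours aggregation, and rest the platelets for 30 minutes with apyrase before adding them gently.

Once they stay single, use a small volume and spin the plate at 100 to 200 g for five minutes to bring them onto the cells.

The other possibility is too little active TGF-β, because platelets release it mostly latent. Compare thrombin-induced releasate with and without acid activation, and measure SERPINE1 alongside vimentin. If only the acid-treated sample works, activation is the bottleneck. I wouldn't drop a line that gives 25-fold with TGF-β before trying this.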